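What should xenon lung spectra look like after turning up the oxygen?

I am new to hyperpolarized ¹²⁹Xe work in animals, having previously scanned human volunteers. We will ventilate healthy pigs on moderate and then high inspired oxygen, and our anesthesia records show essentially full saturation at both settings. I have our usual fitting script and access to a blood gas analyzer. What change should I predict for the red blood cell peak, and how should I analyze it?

Best answer: Predict a drop, roughly 2 ppm if you go from 40% to 100% oxygen. Experience with people suggests a shift that climbs with saturation and then stops. Pig blood goes the other way and seems to keep going after arterial hemoglobin is full.

Your explanatory variable should therefore be arterial oxygen pressure, PaO₂. Between about 180 and 390 mmHg, pencil in shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm. Support for this is slim and limited to healthy pigs, so fit your own regression and include a middle oxygen level to see whether it bends.

Give each level about 20 minutes, run a blood gas immediately before scanning, and use identical inflation. Finish by repeating the first level, and leave any gadolinium until afterward.

Check that script too. Limits set around the human 218 ppm may miss the pig peak entirely, so initialize from your averaged data. Finally, the membrane peak should barely move. A shrinking gap between it and the red cell peak supports a real response, while two peaks sliding together suggest reference drift.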